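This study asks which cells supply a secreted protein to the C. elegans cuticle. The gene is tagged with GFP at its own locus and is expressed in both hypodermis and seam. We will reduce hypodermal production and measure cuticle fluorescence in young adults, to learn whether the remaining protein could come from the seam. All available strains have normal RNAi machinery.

We will express an intron-spaced GFP hairpin from dpy-7syn1, since the native promoter also acts weakly in dividing seam cells. The analysis will provisionally treat seam production as preserved. Assuming that systemic RNAi silences both sources could misclassify seam-derived protein as failed knockdown, because this design can silence the hypodermis without visibly dimming its neighbor.

Support is limited, and spread differs across labs. We will therefore first compare separate cellular reporters for both tissues in carriers and non-carriers at matched exposures, proceeding only if hypodermal signal falls strongly and seam signal holds.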